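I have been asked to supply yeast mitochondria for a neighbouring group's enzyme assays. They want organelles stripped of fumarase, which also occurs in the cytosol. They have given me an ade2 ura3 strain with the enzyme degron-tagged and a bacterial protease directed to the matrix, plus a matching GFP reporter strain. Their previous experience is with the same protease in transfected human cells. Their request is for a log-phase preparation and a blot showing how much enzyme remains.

The harvest condition is what I need to change. In ade2 yeast, matrix mf-Lon gives detectable degradation only when adenine is running out and growth is slowing, even with ADH1 driving it. Log-phase cells from supplemented YPD would probably give me mitochondria still full of fumarase. Human cells can lose roughly a third to a half or so of a reporter without adenine withdrawal, so I can see why nobody mentioned it.

I want a predictable harvest time, so I will use a medium shift.

First, I need a base of 0.67% yeast nitrogen base without amino acids, leucine at 380 mg/L, the remaining standard amino acids and uracil at 76 mg/L each, and para-aminobenzoic acid at 7.6 mg/L. I will grow cells at 30°C and 180 rpm in this base with 2% glucose and 50 mg/L adenine, which holds degradation off. At OD600 1.2–1.5, I will put aside my uninduced sample.

Next comes the step that matters most. I will wash the cells and resuspend them at about OD600 3 in the base with 1% glucose and only 0–2 mg/L adenine. Loss should show after 2–3 hours, with harvest at around 4. That timing may differ for fumarase, and the adenine effect is known mainly from W303 reporter imaging, so I will sample hourly before scaling up.

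Reddening will tell me that adenine is depleted, but I also want to see the GFP fade before harvesting. Protease-free and degron-free cultures must go through the same shift, while another culture stays in high adenine.

Finally, I will isolate mitochondria, treat a portion with proteinase K and blot it. Cytosolic fumarase could conceal the loss in a whole-cell extract. I will send protease-only mitochondria too, because the protease itself can alter Cox2 and mitochondrial DNA levels.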